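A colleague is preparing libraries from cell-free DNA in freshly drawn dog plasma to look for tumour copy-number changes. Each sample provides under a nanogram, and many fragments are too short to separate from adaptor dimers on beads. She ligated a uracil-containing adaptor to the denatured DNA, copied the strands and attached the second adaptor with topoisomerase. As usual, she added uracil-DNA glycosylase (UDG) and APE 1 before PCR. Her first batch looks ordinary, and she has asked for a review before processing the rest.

This digestion causes trouble when the sample itself carries informative uracils, as ancient DNA does. UDG attacks deaminated cytosines along with the adaptor's uracil. Copying first does not guarantee protection, because topoisomerase joins the second adaptor to the original strand, and the copy is completed only after digestion. An ancient library can lose its 3′ C-to-T signal while its yield and mapping rate look normal.

Her DNA comes from fresh plasma and contains negligible uracil, so there is no such signal to lose. Dimers are the real threat at this input, and digestion suppresses them better at very low input than an adaptor carrying the abasic analogue dSpacer. She should process the remaining samples in the same way:

1. Use a short, HPLC-purified, 5′-phosphorylated first adaptor with a uracil near its 5′ end. Purity matters, probably because topoisomerase ligates unphosphorylated contaminants into dimers.
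2. Denature the plasma DNA and ligate the adaptor, carrying a water blank alongside.
3. Copy the strands with a uracil-tolerant polymerase such as Taq.
4. Attach the second adaptor with topoisomerase and purify.
5. Add 1 µL of UDG and 1 µL of APE 1 to the 50 µL PCR mix, and incubate at 37°C for 15 minutes.
6. Fill the nick at 72°C for five minutes before any denaturation, so that the copy gains its second adaptor sequence.
7. Amplify with a uracil-tolerant polymerase and inspect the libraries and blank for dimers.

If some dogs yield much less DNA than those in the first batch, an input dilution series will show whether dimers appear in that range. Her protocol needs no change, and the finished libraries can go for sequencing.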